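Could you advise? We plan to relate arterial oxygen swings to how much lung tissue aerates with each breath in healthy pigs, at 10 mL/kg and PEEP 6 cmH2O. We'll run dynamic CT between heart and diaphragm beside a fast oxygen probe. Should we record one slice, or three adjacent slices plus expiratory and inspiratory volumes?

Your viewing frame stays put while its subject moves, so later readings may describe something else. In growing minipigs, labelled brain can end up beneath the edge of a skull opening and be mistaken for failed labelling.

Here inspiration replaces some of your slice with more cranial lung, and you could underestimate the aeration behind each oxygen swing. That's because pig lung at this level can get denser towards the hila, by about 3 HU/mm, leaving the observed density fall conservative.

Other groups' results vary, so take the second option and check. Fit the cranial density gradient across the inspiratory slices, register the volumes for caudal displacement, and subtract gradient times displacement from the inspiration-minus-expiration change. Keep the raw values alongside, as the correction hasn't been directly validated.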